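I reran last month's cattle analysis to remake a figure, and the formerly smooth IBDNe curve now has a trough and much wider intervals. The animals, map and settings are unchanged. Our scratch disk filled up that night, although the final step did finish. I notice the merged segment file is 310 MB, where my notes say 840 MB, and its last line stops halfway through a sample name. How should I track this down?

The merged segment file was almost certainly truncated when the disk filled, and IBDNe ran on what was left. Losing nearly two thirds of the data could explain both the distorted curve and the wider intervals.

Count segments per chromosome in the merged file and compare them with the individual chromosome outputs. If those outputs are complete and the merged file stops partway through, you only need to repeat the merge. If they are also short or missing, rerun segment calling for those chromosomes, after checking that the phased files survived. Use gzip -t on compressed files, and search that night's logs for "No space left on device". Deleting the broken last line would only hide the problem.

Free up space, including the temporary directory used for sorting, and rebuild in a fresh folder so the pipeline cannot reuse partial files. Confirm that you have about 840 MB and all 29 autosomes, then rerun IBDNe, with the original seed if you recorded it. The smooth curve should return. If it doesn't, compare software versions and segment counts with last month's logs.

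To catch this next time, put set -euo pipefail in your Bash script, and have each step write to a temporary name that is changed only on success.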